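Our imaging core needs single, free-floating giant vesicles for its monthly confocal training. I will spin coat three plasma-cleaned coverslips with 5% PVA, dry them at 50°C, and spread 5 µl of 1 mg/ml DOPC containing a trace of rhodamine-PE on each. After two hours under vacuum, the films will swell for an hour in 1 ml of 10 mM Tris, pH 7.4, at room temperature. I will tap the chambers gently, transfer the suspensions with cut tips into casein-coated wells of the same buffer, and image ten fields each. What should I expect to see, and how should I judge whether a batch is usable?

DOPC is fluid at room temperature and should swell readily on PVA, so I expect plenty of vesicles on the film, from a few to a few tens of micrometres across. Two hours under vacuum makes residual solvent an unlikely problem. Some PVA may dissolve or associate with the membranes, which would matter for mechanical measurements but hardly for teaching people to focus. Rhodamine can promote photodamage, though a trace at modest laser power should be tolerable.

The Tris buffer is more troublesome, because it also becomes the contents of every vesicle. With the same solution inside and outside, there is no osmotic shock, but there is almost no density difference to bring vesicles down to the objective either. I have only 5 µg of lipid per millilitre, and tapping will release just a fraction of it. Casein prevents rupture on the glass, but it also stops passing vesicles from being held there. I therefore think there is a substantial risk of ten nearly empty fields, with occasional rings drifting through focus, even from a good preparation. I cannot predict exactly how sparse they would be, and I could easily mistake dispersal for failed growth.

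A denser interior would gather the vesicles just above the coating while leaving them unattached. I should then see thin, bright rings with dark centres, among some clusters, tubes and nested vesicles.

I will swell in the same Tris containing 200 mM sucrose, then transfer into about four volumes of osmotically matched glucose in Tris and allow twenty minutes for settling. I will call a batch usable if ten fields just above the glass contain roughly twenty or more isolated, round vesicles over 10 µm across, with even outlines, no internal membranes and slight movement showing that they are free.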